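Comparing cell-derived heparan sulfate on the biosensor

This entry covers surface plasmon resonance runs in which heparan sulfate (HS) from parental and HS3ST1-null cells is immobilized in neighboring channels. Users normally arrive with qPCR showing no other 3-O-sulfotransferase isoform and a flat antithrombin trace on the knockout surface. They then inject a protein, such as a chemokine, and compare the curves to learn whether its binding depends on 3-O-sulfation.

Matching curves show only that HS3ST1-dependent, antithrombin-binding sites are dispensable. The knockout surface may still carry most of its 3-O-sulfate, because antithrombin reports a subset of motifs and transcript tests do not measure the chains. Support for that proportion is limited, so characterize your own material.

1. Protease-digest about four million cells per genotype and add a carbon-13-labeled recovery standard. Purify the HS by anion exchange and desalt it. The early addition reveals purification losses.
2. Add carbon-13-labeled 3-O-sulfated oligosaccharide standards for several motifs, since one motif can vanish while others persist. Digest with heparin lyases I and II, then add labeled disaccharide standards.
3. Tag with 2-aminoacridone and measure both disaccharides and tetrasaccharides by LC-MS/MS. This is the critical step, because many 3-O-sulfated sites stay in tetrasaccharides that a routine disaccharide run overlooks.
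4. Calculate amount = (native peak area / standard peak area) × amount of standard. Compare each 3-O-sulfated species and their sum between genotypes. Check recovery and N-, 2-O- and 6-O-sulfation, since other changes could also affect the comparison.
5. Restrict the report to structures that disappeared. Anything outside the panel is unmeasured. Without mass spectrometry, refer only to HS3ST1 products. If binding drops partway, the remaining response may still involve 3-O-sulfate.
6. To pursue the wider question, first confirm that heparinase treatment removes binding. Then compete with synthetic oligosaccharides that differ only by a 3-O-sulfate. Stronger competition indicates a preference for that motif, possibly through charge alone. Antithrombin blocking cannot substitute, because it misses the same sites as the antithrombin injection.
7. Verify any decrease with HS from knockout cells given active or catalytically inactive HS3ST1. Restoration by the active enzyme alone shows that its products contribute, whatever else remains on the chip.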